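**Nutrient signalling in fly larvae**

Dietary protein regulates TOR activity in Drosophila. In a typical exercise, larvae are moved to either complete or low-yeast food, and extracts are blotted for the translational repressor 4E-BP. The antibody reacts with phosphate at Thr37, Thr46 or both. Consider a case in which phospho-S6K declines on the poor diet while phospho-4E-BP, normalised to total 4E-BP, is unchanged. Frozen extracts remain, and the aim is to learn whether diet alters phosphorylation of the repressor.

Concluding that diet has no effect would confuse constant antibody binding with constant phosphorylation. Protein stripped of one of its two phosphates remains detectable, so a growing singly phosphorylated pool can conceal a shrinking doubly phosphorylated one. Support for this behaviour is slim and may not extend to larvae. Test it by resolving the antibody's catch in a mass spectrometer.

1. From the fly protein, choose a digest that retains both threonines and the epitope in one fragment. Predict its masses, allowing for missed cleavages and 79.97 Da per phosphate.
2. Obtain heavy synthetic standards for each phosphoform and for an unmodified 4E-BP peptide.
3. Take 100–200 µg of protein per extract through denaturation, reduction, alkylation and digestion. Add identical amounts of standards to all digests and desalt on C18.
4. Couple the blotting antibody covalently to magnetic beads and capture overnight at 4°C. Recover the unmodified peptide with separate antibody beads.
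5. Rinse in PBS, then 10 mM ammonium bicarbonate, then water. Dirty samples benefit from a first rinse in buffered 1 M KCl.
6. Release peptides onto a MALDI plate in compact spots, using CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid.
7. Verify identities in reflector mode or by MS/MS. In linear mode, measure R, the intensity of each larval peptide divided by that of its own standard.
8. For each form, calculate (R on low yeast ÷ R on complete food) ÷ the same quotient for the unmodified peptide. This correction matters because diet can change 4E-BP abundance.

Present the single and double forms individually, since summing them recreates the blot's ambiguity. Judge changes against repeated captures and independent batches of larvae, and check that any quantifiable missed-cleavage products agree. The S6K blot confirms that the diet reached the pathway.

Mass alone cannot tell which threonine is modified in the single form. The forms may also be captured and ionised unequally, so their relative intensities are not occupancies.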